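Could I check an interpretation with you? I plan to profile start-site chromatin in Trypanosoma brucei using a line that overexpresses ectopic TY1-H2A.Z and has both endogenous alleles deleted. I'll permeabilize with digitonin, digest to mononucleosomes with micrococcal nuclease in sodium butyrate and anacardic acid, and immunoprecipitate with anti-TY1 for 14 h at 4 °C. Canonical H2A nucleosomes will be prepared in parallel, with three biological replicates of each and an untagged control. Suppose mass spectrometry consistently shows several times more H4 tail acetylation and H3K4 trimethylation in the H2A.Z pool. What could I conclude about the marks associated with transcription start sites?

I first want to know whether H2A.Z is a fair proxy for start sites here. In yeast and mammals, the approach relies on its concentration in a few nucleosomes around individual promoters. T. brucei instead transcribes long polycistronic units, but these begin in regions several kilobases wide that are strongly enriched in H2A.Z. That suits a mononucleosome pull-down well. Its divergent histone tails would make me wary of antibodies against mammalian marks, but mass spectrometry using trypanosome sequences avoids that dependence.

Could the tag or overexpression misplace the protein? H2A.Z is essential, so growth without either endogenous allele tells me that the tagged version does its main job. Some excess might enter other chromatin, but that would add ordinary nucleosomes and shrink the contrast. To create a severalfold difference, the bait would have to attract both marks to nucleosomes that normally lack them, on a large scale. I find that unlikely, especially as H4K10 acetylation and H3K4 trimethylation are established features of these start regions.

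I also wonder about marks changing over 14 hours. Butyrate does not inhibit every deacetylase, but the cold and dilution of cofactors limit enzyme activity, anacardic acid restrains acetylation, and trimethylation is comparatively stable. With both pools handled in parallel, I would need strongly selective loss from the H2A pool to explain the result, and I see no reason to expect it.

I would conclude that H2A.Z nucleosomes, and by reasonable inference start-region chromatin, carry several times more H4 tail acetylation and H3K4 trimethylation than canonical nucleosomes. This is an average across broad regions. It does not show that every start site has both marks, that they share a nucleosome, or that they cause initiation.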